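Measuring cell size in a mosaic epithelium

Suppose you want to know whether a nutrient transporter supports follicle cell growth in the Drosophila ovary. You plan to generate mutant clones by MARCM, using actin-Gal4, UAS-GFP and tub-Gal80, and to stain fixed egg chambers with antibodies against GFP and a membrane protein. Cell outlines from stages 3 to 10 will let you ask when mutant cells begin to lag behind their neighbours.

The customary comparison is green against unlabelled cells at every stage, but it can put normal cells in the mutant group. In one set of these stocks, some follicle cells show apparently leaky GFP from stage 6, which could make a growth defect seem to fade. Neither its cause nor its extent among other stocks is established.

Stage each chamber first, and score through stage 5 alongside control clones. This is a practical boundary, though it does not guarantee zero leak. Add a later stage only if flies lacking just FLP stay dark there, with Gal80 dosage and all treatment matched.

Loss of ubiquitin-driven nuclear GFP or RFP offers another route to older chambers. Its hazard is mechanical damage, which removes marker and some other proteins. Tease ovarioles apart gently and pipette only after fixation, using 1000 µl tips. Some damage will remain, so exclude patches with condensed DNA and diffuse nuclear signals, and seek twin spots outside polar and stalk cells. Use this route for every late stage you need that lacks a dark control.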